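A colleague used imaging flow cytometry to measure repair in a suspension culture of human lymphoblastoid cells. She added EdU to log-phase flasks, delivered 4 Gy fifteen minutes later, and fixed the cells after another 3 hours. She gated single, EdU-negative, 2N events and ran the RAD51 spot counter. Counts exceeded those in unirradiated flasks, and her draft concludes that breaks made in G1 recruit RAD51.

The cells were free to divide for three hours between exposure and fixation. Any irradiated G2/M cell that did so contributed two damaged, EdU-negative, 2N events, and collecting more events cannot separate them from cells hit in G1. She should add sham and irradiated flasks containing nocodazole from an hour before exposure until fixation, confirm that division stops, and compare sham-subtracted counts with vehicle flasks. Her conclusion gains support if the signal remains. If it goes while S/G2 foci stay, inherited damage is the likelier explanation.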